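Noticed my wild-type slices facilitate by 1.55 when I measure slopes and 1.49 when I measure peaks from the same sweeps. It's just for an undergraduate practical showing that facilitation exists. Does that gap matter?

No, that gap doesn't matter for your practical. The two ratios differ by about 4%, and both show the second response to be roughly half as large again as the first, which is clear facilitation.

Slopes and peaks rarely agree exactly because they measure slightly different things. The initial slope mainly reflects the monosynaptic excitatory current, whereas the peak comes later and is also shaped by inhibition and any population spike. The larger second response is more likely to recruit a spike that clips its peak, so a slightly lower peak ratio is unsurprising.

Choose one measure and have everyone use it. I'd take slope, since it is the convention for field recordings, fitted over roughly 20 to 80% of the rising phase and clear of the fiber volley. Peaks are perfectly good if students are placing cursors by hand. In that case, have them measure each response from the baseline just before its own stimulus.

On the day, keep the settings that gave you these numbers, and have students average five to ten sweeps before dividing the second response by the first. If a group sees little facilitation, try turning the stimulus down until the first response is a third to a half of maximum.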